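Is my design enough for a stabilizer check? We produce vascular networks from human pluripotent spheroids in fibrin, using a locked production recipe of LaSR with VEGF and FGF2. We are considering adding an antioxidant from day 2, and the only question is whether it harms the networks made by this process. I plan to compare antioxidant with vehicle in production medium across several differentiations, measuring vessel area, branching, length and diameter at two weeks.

The detail that matters is your locked recipe. The medium you will test in is the very medium in which the answer will be used, so your design is right.

People add a second medium when they want to know more generally what a compound does to vessel formation. In a human stem cell line where this is known to matter, untreated fibrin networks look much the same with or without VEGF and FGF2, yet DAPT prevents evident vessels with them and leaves thinner, shorter ones without. A discovery screen in either medium alone can miss or understate effects.

Your decision doesn't reach that far. If the antioxidant damaged networks only in unsupplemented medium, your product would be unaffected. If it damaged them in production medium, good behavior elsewhere would not rescue it. An extra arm cannot change your verdict.

Set your acceptable limits beforehand, match the vehicle concentration, and look over the images for sheets or rounded cells that vessel measurements could miss. Then run the comparison in production medium alone, and accept the antioxidant if the networks stay within those limits.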